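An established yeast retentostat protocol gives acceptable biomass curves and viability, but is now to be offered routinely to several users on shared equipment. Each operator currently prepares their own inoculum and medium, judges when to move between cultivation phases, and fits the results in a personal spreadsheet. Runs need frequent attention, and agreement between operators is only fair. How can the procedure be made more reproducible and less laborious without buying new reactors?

Start by replacing operator judgement with fixed, automated transitions. For example, start the feed when off-gas CO2 drops at the end of the batch, and begin retention at one fixed time, say seven volume changes, provided CO2 has varied by under 5% for a day. Timers will do if your controllers are basic. Book equipment backward from that switch, and delay inoculation if it is busy. Extra days in a slow chemostat can raise maintenance and lower viability during retention in Komagataella phaffii, and matching durations is a cheap precaution for other yeasts.

Next, provide single-use vials from one cell bank, a fixed preculture schedule and centrally prepared medium with measured glucose. Larger feed bottles, level control, timed antifoam and remote alarms will remove most visits.

Replace the spreadsheets with one version-controlled script that uses the same model and corrects for sampling and viability. Try it on old runs first, since that shows how much disagreement comes from fitting alone. Then have each operator run a reference strain against agreed acceptance limits.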